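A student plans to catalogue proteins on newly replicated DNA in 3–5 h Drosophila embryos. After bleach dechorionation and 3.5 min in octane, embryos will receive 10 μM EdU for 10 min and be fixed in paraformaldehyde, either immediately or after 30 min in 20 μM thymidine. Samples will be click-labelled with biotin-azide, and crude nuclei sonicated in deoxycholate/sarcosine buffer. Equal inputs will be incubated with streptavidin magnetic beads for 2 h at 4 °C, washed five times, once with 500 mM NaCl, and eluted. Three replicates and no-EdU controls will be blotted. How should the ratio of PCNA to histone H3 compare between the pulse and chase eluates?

Let's follow the embryos through the steps. Bleach removes the chorion, and octane strips the waxy barrier so that EdU, thymidine and fixative can enter. Too much solvent or drying could stop development, leaving PCNA on stalled forks during the chase. That would have to affect much of the labelled population to erase the difference, which is unlikely after a few minutes of octane with the embryos kept moist. At 3–5 h, many cells are still replicating.

Next we ask whether the chase works. Thymidine blocks replication at millimolar concentrations, but 20 μM is far below that. It is only twice the EdU concentration, so some labelling may linger, but once the embryos leave the EdU, the residual pool is consumed and diluted. At roughly a kilobase or more per minute, forks travel tens of kilobases or terminate within 30 min, leaving the label well beyond the length of a sonicated fragment.

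Then we have fixation, clicking and capture. Paraformaldehyde holds proteins on DNA, but it also makes complexes that can stick to beads, and the click reagents can label proteins weakly without EdU. If bulk chromatin dominated the eluates, both would show the same ratio. However, sonication in detergent and five washes, including high salt, work against that sticking. Embryos also contain naturally biotinylated carboxylases, but these are neither PCNA nor H3. Background would have to rival the specific recovery to flatten the comparison, which is unlikely and would show as comparable bands in the no-EdU lanes.

We should therefore expect a clearly higher PCNA to H3 ratio in the pulse eluate than in the chase. The pulse captures DNA still next to working forks, whereas PCNA has largely been unloaded from the chased DNA. H3 should be present in both, at similar or somewhat higher levels after the chase, with little of either protein in the no-EdU controls.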